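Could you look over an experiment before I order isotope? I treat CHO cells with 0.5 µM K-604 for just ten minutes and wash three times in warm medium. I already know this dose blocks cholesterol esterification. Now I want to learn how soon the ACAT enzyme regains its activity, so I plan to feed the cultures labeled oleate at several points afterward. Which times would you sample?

Sample before washing and at 15, 30, 60, 90 and 120 minutes, but order labeled oleoyl-CoA. Even five minutes of blockade leaves extra cholesterol near ACAT. Live cells esterify it in a burst after washout, exaggerating recovery. Swamp that difference with added cholesterol:

1. Wash drug and vehicle triplicates identically.
2. Solubilize each well in 75 µL of buffer (50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS, protease inhibitors), and measure protein.
3. Combine 10 µL with 100 µL of mixed micelles containing 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and, crucially, 1.8 mM cholesterol. Ice for five minutes.
4. React with about 10 nmol labeled oleoyl-CoA on albumin for exactly ten minutes at 37°C.
5. Extract with 2:1 chloroform:methanol, run TLC, and count cholesteryl ester.
6. Compute (sample − blank dpm) ÷ (dpm/pmol × minutes × mg protein), then compare with vehicle at that time.

Include an unwashed dose series, since K-604's effect should remain visible after solubilization. Recovery may take around an hour, though your cells could differ.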